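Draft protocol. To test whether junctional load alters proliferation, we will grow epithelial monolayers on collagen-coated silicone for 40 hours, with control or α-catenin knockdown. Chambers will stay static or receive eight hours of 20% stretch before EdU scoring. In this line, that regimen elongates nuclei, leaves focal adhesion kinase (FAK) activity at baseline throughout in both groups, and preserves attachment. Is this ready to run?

Comments. Stretch loads matrix contacts along with junctions, and two simultaneous inputs can conceal each other. In carcinoma cells with few visible adhesions, growth promotion by FAK can probably hide junctional inhibition, which calls for comparing under a FAK inhibitor. Labs disagree on this, so the thing to check is whether stretch activates FAK in the cells at hand. Your draft answers that: it stays at baseline, leaving no rise to mask anything. Go ahead as written.

1. Run static and stretched chambers side by side for each knockdown.
2. After six hours, add 10 µM EdU for two more, maintaining stretch.
3. Divide each stretched EdU-positive fraction by its static partner.
4. Compare log ratios across at least four independent experiments.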